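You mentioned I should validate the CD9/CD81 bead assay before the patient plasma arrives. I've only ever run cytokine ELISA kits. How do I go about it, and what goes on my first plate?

Validate it much as you would an ELISA, checking range, dilution linearity, recovery and precision, with one addition: show that the signal comes from vesicles. Allow four or five plates, using healthy plasma collected and spun exactly as the patient samples will be. Freeze a pool in single-use aliquots now as your QC.

On the first plate, run everything in duplicate. Include a seven-point, threefold curve of purified vesicle standard, six blank wells, and pooled plasma in twofold steps from 1:4 to 1:128. At about 1:16, add plasma spiked with a midrange amount of standard, the same spike in diluent, and plasma on isotype control beads. Finally, treat some plasma with 1% Triton X-100 for 30 minutes before diluting, alongside a buffer-treated partner. Triton should remove most of the signal, and the isotype beads should read near blank. Tween-20 is no substitute for Triton, as it may leave fragments carrying both markers and even raise the signal. Don't borrow your ELISA diluent, since its detergent may affect vesicles.

Choose a working dilution where neighboring dilutions agree within about 20% after correction and spike recovery is 80 to 120%. If either fails, dilute further. Signal that survives Triton or appears on isotype beads suggests nonspecific binding, so try a heterophilic antibody blocker. If only the Triton control fails, check for incomplete disruption by sonicating a cooled, detergent-free aliquot for about 20 minutes, confirming the time needed for your plasma with a time course. If plasma still misbehaves, clean it up by size exclusion chromatography.

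Then run low, middle and high QCs on at least three days, aiming for CVs below 15% within plates and 20% between them. Your lower quantification limit is the lowest level that stays clear of the blank with CV and bias within about 25%. Repeat the linearity check in six individual donors, and test freeze-thaw cycles and hemolysis. Write down your pass criteria beforehand.

Settle the blood processing with the clinic now, because platelets shed CD9-rich vesicles and can distort results. A common protocol is two spins at 2,500 g for 15 minutes before freezing, with the same anticoagulant and processing delay for everyone.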